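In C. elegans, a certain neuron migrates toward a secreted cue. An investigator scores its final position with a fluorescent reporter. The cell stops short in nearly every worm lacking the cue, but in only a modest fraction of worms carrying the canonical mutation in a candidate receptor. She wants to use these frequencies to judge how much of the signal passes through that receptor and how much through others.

Take a simple model in which migration fails when signal falls below a threshold that varies among worms. With the cue present, write

S = fA + B,

where A is the candidate's normal contribution, f is the fraction of its activity remaining, and B comes from other receptors. Without the cue, S = 0.

A mild phenotype shows only that fA + B usually exceeds the threshold. Concluding that B is positive requires f = 0. If thresholds are low, a little residual protein gives mostly normal worms even when B = 0. A double mutant cannot resolve this, since the second mutation might reduce either fA or B.

The informative experiment therefore sets f to zero. Inspect the lesion and blot at the migration stage. If doubt persists, delete the coding region and verify protein loss. Score penetrance and severity beside the canonical allele, the cue null and wild type, and check background effects by rescue.

Now S = B. If the two nulls match, no additional receptor is needed to explain the data. If the receptor null remains milder, use it to test other candidates.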